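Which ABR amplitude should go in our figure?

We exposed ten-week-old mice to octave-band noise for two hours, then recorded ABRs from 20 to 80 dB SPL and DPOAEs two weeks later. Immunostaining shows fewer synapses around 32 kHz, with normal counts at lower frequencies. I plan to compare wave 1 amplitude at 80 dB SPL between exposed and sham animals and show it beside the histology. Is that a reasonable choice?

Keep 80 dB SPL and make the comparison as planned. Measure wave 1 the same way in both groups, match each tone frequency to the region you counted, and treat the mouse as the independent unit. Show the DPOAEs too, so readers can judge outer hair cell function.

The choice of 80 becomes a handicap when you are predicting synapse loss spread broadly along the cochlea, as in old mice or those left to age long after an exposure. In such ears, amplitude at 60 dB SPL tends to track counts more closely. Your animals were tested two weeks after the noise and have a localized lesion. Dropping the level is not expected to improve prediction for that kind of damage, so you have no reason to switch.

Let the histology establish how many synapses were lost, since individual ABR estimates in recent lesions can miss by four or five per hair cell. If you later need such estimates, calibrate on similarly exposed ears, where a growth slope adjusted for DPOAE threshold may help modestly.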